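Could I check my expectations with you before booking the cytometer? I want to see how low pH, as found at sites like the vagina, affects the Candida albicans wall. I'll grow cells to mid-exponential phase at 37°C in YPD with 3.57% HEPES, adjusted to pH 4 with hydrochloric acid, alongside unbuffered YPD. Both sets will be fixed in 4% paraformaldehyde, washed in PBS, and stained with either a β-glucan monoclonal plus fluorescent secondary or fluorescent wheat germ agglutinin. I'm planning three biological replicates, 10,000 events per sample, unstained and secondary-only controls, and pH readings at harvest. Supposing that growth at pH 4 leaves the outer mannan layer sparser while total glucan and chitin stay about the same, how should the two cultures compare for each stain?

Both probes report accessible polymer in fixed, unpermeabilised cells. The outer mannan layer restricts access of antibodies to β-glucan and of wheat germ agglutinin to chitin, so thinning it should increase binding even when the total amounts are unchanged. Both cultures are stained after washing in PBS, so growth pH should not directly affect binding or fluorescence.

One possible complication is morphology, since filaments or clumps give more signal per event. However, pH 4 favours yeast, and unbuffered YPD without serum usually remains predominantly yeast at 37°C. A substantial filamentous fraction would be needed to distort the comparison, and a quick microscope check would reveal it.

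Another is that HEPES buffers weakly at pH 4 and adds about 150 mM solute absent from the reference. Drift by mid-exponential phase should be small and will be measured, while this modest osmotic difference is unlikely to reverse the effect of sparser mannan.

The pH 4 culture should therefore show higher background-subtracted median fluorescence with both the β-glucan antibody and wheat germ agglutinin. The fold increases need not match, because the probes differ in size and bud scars already expose chitin in both cultures. The increases would reflect greater exposure of each polymer.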